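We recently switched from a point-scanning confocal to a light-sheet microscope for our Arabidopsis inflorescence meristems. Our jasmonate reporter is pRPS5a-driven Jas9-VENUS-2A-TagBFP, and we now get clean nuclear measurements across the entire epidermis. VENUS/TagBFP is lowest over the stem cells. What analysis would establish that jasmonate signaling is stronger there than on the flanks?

Put a matching degron-free line through the same light-sheet acquisition and map its epidermal ratios first. The pRPS5a VENUS-2A-TagBFP backbone itself reads low at the meristem center, and you cannot count on a different microscope or degron to remove that. Your raw map may therefore exaggerate stem-cell signaling.

For every plant, divide central VENUS/TagBFP by the peripheral value. Divide the sensor line's mean by the control line's mean, bootstrapping plants in both for an interval. Conclude that signaling is stronger centrally only if that interval sits clearly below one.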